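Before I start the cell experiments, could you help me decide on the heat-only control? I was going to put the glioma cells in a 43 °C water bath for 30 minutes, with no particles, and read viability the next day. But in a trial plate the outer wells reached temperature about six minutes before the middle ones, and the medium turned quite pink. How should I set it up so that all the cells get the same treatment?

I'd use HEPES-buffered medium, seal the plate, and start the exposure by swapping in prewarmed medium. The pink means CO₂ escaped and the pH rose, which is a stress of its own. The lag matters too, since near 43 °C each degree lower cuts the thermal dose rate by a factor of two to four.

Seed only the inner wells and fill the outer ones with PBS. Use medium with 20 to 25 mM HEPES, equilibrated in the CO₂ incubator and then warmed to 43 °C in tightly capped tubes. Swap it in quickly with a multichannel pipette, apply adhesive sealing film, and set the plate on an open rack in a covered, circulating bath. Water must touch the well bottoms, so lower it in at a slight angle. Air trapped under the skirt may well be why your middle wells lagged.

Rehearse with a dummy plate at the same volume, with fine thermocouples in a central well and the outermost well you'll use. Aim for agreement within about 0.2 °C and arrival within a minute of each other. Start the 30 minutes when the slower one reaches 42.8 °C. Afterward, swap to ordinary 37 °C medium so all wells cool together, and return the plate to the incubator unsealed. Give a separate plate identical handling at 37 °C as your 100% viability reference.

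If the wells still disagree, immerse small flasks with sealed, unvented caps. Cell suspensions in PCR tubes in a thermocycler heat even more uniformly, but only use that if your particle treatment is also in suspension. Whichever you choose, match the particle runs' temperature curve as closely as you can and compare doses as cumulative equivalent minutes at 43 °C.

Don't be surprised by a modest effect the next day, as many glioma lines tolerate this dose fairly well and death can be delayed. Seed an extra plate for 72 hours, or add a clonogenic assay.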